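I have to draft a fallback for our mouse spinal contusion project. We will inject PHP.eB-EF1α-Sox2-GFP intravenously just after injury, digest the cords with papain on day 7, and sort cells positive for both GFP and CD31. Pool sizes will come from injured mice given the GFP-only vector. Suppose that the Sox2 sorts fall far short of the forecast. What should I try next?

That forecast is borrowed from a different construct. When a payload can act on the cells through which it arrives, leaving it out may change which cells appear labeled, so a shortfall needn't mean poor technique.

After stroke, NeuroD1 cargo leaves PHP.eB's endothelial share dozens of times below the reporter's, for reasons still unknown. For Sox2 in the cord this is only a suspicion, but I could waste weeks adjusting the digestion to recover green cells that were never there.

First, then, I would map the real vector in contused cords, since matching capsid and promoter cannot vouch for it. Staining both groups for GFP, CD31 and Sox2 on days 3 and 7 should show whether green vessels are already scarce before digestion. If so, I would test CD31-positive cells, regardless of GFP, for vector-derived RNA and genomes, and recalculate pools from the Sox2 vector's own yields.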